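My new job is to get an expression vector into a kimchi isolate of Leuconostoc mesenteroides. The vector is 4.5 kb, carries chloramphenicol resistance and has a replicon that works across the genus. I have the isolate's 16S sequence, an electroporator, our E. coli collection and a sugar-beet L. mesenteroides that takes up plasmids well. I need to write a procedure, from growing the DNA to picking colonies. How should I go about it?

Whichever host I pick will label the DNA by its own rules, and the destination will read it by different ones unless they happen to coincide. Species identity is weak evidence for that, since restriction–modification genes vary among strains. Misplaced methylation gives no cover and can add risk, probably from nucleases that recognise it.

A 16S sequence cannot tell me whether the sugar-beet strain's labels suit the kimchi isolate. If they clash, I could write off a usable strain.

I know that in bifidobacteria a donor of the same species can underperform unmethylated DNA, making dam⁻ dcm⁻ E. coli the choice unless the donor is recipient-derived or proven to match. Leuconostoc may behave differently, so I will start there and check. I'll verify the vector in a cloning strain, retransform it into dam⁻ dcm⁻ cells and purify it. Then I'll pulse one kimchi batch in triplicate with equal amounts of that and sugar-beet plasmid, plus a no-DNA control. The procedure will specify unmethylated DNA unless the other source clearly yields more.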